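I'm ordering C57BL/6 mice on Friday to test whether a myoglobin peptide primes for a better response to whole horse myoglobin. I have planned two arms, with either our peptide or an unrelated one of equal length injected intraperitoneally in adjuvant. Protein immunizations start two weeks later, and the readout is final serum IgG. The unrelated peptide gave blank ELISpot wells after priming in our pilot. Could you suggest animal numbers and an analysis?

Add an arm primed with adjuvant alone, and take it through the same myoglobin schedule alongside the others. Without it, you cannot distinguish your peptide raising IgG from the comparator lowering it. A peptide that resembles nothing relevant and gives blank early wells can still cost about two thirds of the eventual titer. Little is known about how common that is, and this arm checks yours directly. Also add buffer alone to isolate the adjuvant's effect, and a second unrelated peptide if affordable.

For 80% power, order roughly 16s²/d² mice per arm, using your log10 titer standard deviation for s and the log difference you want to detect for d. Increase that for multiple comparisons.

Run ANOVA on log10 titers with Tukey intervals. Your peptide must surpass both adjuvant alone and the comparator to count as enhancing. If only the comparator departs from adjuvant alone, downward, report suppression, provided the intervals are tight enough to tell.

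At termination, retest responses to the comparator, compare myoglobin-specific cytokines across arms, and measure antibodies to individual myoglobin peptides.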